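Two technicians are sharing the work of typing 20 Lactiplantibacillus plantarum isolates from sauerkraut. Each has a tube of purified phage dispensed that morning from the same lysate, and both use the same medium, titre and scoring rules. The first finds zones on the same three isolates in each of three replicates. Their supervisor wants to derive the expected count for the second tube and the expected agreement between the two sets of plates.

Most people would predict three again, and here that is correct. A spot pattern arises from the phage genotype, the strain that last produced it, the dose, the test strains and the assay conditions. Different producing strains can shift the count severalfold despite identical genomes. These tubes hold one lysate, so that input matches, as do the others.

Hence the two counts, a and b, and the shared count, c, should all equal three. Dice similarity is then 2c/(a+b) = 6/6 = 1. Treat the tubes as ordinary replicates, allowing for occasional borderline zones.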